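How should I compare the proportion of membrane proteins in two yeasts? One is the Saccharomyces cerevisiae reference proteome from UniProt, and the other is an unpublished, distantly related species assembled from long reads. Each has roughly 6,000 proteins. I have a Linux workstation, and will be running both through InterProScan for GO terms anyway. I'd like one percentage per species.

A fair comparison needs both sets to be processed alike, and only one of yours is already on record. Pipelines often look up what they know and calculate the rest. If the lookup holds fewer analyses than the calculation performs, identical settings give unequal treatment.

Here baker's yeast would take the shortcut and lose helices, while the new species would keep them. You could mistake that for a large expansion of membrane proteins.

The InterProScan web service showed this kind of omission around 2013: exact UniProt matches could lack transmembrane predictions that appeared after a one-residue edit. Licensing was cited, and incomplete precalculated matches were probably responsible. For a present-day or local version it's only a suspicion, but it is easily avoided.

Run standalone TMHMM and SignalP on both proteomes with the same settings, and count proteins with at least one helix outside a predicted signal peptide. If you would rather do everything in InterProScan, disable precalculated lookup and confirm that both predictors are installed. Include a known UniProt membrane protein, unchanged and with one conservative substitution. Both copies should show helices before you count any blank as a protein without one.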